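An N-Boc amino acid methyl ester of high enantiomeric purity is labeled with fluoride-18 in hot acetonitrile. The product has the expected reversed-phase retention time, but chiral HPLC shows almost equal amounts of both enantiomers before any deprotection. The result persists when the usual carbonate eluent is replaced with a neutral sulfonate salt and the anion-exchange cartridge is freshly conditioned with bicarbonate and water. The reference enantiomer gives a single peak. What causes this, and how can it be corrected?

The likeliest cause is base-catalyzed racemization during labeling, to which an N-Boc methyl ester is very prone because its alpha proton is exposed. The sulfonate displaces basic anions from the cartridge along with fluoride, so a neutral eluent still delivers base to the reactor, and bicarbonate conditioning can add to it. In hot, dry acetonitrile this removes the alpha proton. Reversed-phase HPLC cannot distinguish the resulting enantiomers.

Change the protecting groups first, since changing the eluent alone is unlikely to rescue this precursor. The most dependable choice is an N-trityl tert-butyl ester, whose bulk probably shields the alpha proton. If the tracer must be a methyl ester, consider N-trityl protection or esterification after labeling, checking the ee of either route.

To reduce the base, skip the bicarbonate and rinse the carbonate cartridge with water only, though the eluate will still be basic. You can also try conditioning with the same nonbasic anion used for elution, for example 10 mL of 0.5 M sodium tosylate or mesylate followed by 10 mL of water, but this may not preserve ee. Elute with about 10 to 20 µmol of the matching tetrabutylammonium salt. Check labeling yield and activity recovery after drying, because unbuffered fluoride can escape as HF. If conversion suffers, add back bicarbonate a micromole or so at a time, rechecking ee.

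To test the cartridge's contribution, run nonradioactive blank elutions from each form, dry them, heat each with precursor, and compare the recovered precursor by chiral HPLC. Include precursor heated in solvent alone.

If some loss persists, lower the temperature, shorten the reaction, or try tert-amyl alcohol with a little acetonitrile to moderate basicity. Preparative chiral HPLC also works, but sacrifices half of a racemic product.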